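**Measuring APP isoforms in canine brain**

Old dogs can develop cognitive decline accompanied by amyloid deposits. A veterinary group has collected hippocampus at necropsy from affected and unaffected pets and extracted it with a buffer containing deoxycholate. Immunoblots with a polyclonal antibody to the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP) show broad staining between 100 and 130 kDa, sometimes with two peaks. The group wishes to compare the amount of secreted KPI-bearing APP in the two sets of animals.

Integrating the whole stained region assumes that all of it is secreted APP. In human cortex, that assumption can fail twice. Anti-KPI may label a band near 100 kDa, perhaps immature APP or APLP2, that is not recognised by antibodies to the cleaved ends of sAPPα or sAPPβ. In addition, the genuine upper band may include uncleaved APP. The evidence for the extra band is narrow, and it may be absent in dogs, so the assignment must be made afresh.

Begin with the buffer. Deoxycholate releases full-length APP from membranes, and centrifugation will not clear it. If tissue remains, prepare a detergent-free, high-speed supernatant and test it with an antibody to APP's intracellular C-terminus, using the detergent extract as a positive control.

Next, confirm that the cleavage-specific antibodies recognise canine protein. Separate pooled extract on a 7.5% gel, and detect anti-KPI and anti-sAPPα from different hosts in separate fluorescence channels. Use parallel lanes for anti-sAPPβ if it shares a host with anti-KPI. The band to measure is the one that superimposes on the upper sAPPα band, and its ladder position should be recorded. The lower sAPPα band arises from APP695, which lacks KPI, and offers no confirmation.

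Enclose the assigned band in a close-fitting box of uniform size. If an unmatched band lies beneath it, end the box at the minimum between them and list that band separately as unidentified. Subtract background taken outside both, normalise to total protein, and check box placement on each co-probed membrane. Agree on the treatment of merged peaks before revealing the diagnoses.

Finally, describe the value as APP-KPI immunoreactivity unless full-length protein has been excluded. Size cannot exclude it, because cleavage removes only about 5–10 kDa and glycosylation also alters migration. For the existing extracts, compare secreted forms using the upper sAPPα and sAPPβ bands.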